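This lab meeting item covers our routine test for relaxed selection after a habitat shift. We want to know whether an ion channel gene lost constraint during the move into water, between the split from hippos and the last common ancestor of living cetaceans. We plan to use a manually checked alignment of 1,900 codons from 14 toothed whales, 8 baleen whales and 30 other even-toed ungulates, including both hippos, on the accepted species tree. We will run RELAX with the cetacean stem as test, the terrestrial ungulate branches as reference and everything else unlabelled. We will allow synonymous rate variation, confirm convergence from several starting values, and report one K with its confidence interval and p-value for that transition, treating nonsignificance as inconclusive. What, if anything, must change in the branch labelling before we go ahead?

The labels need to match the interval we care about, and the branch running from the hippo split to the last common ancestor of living cetaceans is exactly the cetacean stem. With both toothed and baleen whales sampled, its younger end is the true crown ancestor, and having hippos in the tree fixes its older end.

We might be tempted to add the crown cetaceans for power, since a single branch can carry few substitutions even across 1,900 codons. But K would then largely describe later life in water, which is a different question. Reporting the interval and treating nonsignificance as inconclusive already allows for limited power.

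Could hippos contaminate the reference? They are semiaquatic, but our reference is the terrestrial branches, so both hippo tips and their shared ancestral branch already fall among the unlabelled ones. We could debate the habitat of the branch just before hippos and whales split, but one short branch is unlikely to move a reference drawn from so many land lineages.

Nor does leaving branches unlabelled quietly add them to the reference. RELAX gives them their own nuisance distribution of dN/dS, so living whales and hippos help locate substitutions on the stem without their own selective regimes entering the contrast directly.

A lone test branch is also sensitive to alignment errors, uneven synonymous rates and unstable fits, but the manual check, synonymous rate variation and repeated starts address those. Finally, K averages over the whole stem, so it cannot date a change within it, but the whole stem is what we asked about.

Nothing in the labelling needs to change, and we should run it as planned. I am confident it tests the intended transition, with K significantly below one supporting relaxation, although I expect a fairly wide interval.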